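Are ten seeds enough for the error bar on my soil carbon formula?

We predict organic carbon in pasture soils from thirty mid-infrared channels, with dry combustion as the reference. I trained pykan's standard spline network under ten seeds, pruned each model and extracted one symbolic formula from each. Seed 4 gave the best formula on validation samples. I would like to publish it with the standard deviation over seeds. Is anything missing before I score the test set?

You are missing the spread within a seed. Symbolic extraction can yield good and unusable formulas from nominally identical runs, so seed 4 may simply have had a lucky conversion.

Save that formula now. Then rerun seed 4, your worst seed and at least one other about six times each, using both the same process and fresh ones. Check that the network scores match. One steady seed says little about the rest. Each time, pass the full calibration set through just before extraction, then refit the constants together for about 200 steps with sparsity off.

Score each formula's validation predictions, e, against its network's, n, using fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))². Count values under about 0.5 as failures. This line is provisional, so also check accuracy against combustion. Choose before testing, publish the coefficients, and give medians, ranges and failure counts within and between seeds separately.

Individual channels tend to convert worse than latent scores, so also try training with Chebyshev edges. That network is a formula from the outset.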